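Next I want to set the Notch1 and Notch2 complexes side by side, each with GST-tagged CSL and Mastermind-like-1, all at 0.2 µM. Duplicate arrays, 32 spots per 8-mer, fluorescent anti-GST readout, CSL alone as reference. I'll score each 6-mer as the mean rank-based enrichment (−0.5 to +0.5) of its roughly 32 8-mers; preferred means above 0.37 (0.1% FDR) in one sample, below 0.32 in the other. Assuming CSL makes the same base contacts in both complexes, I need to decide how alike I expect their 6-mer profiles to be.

Let's start with what reads the sequence. CSL contacts the bases, and we are assuming those contacts are the same in both complexes. Notch1 and Notch2 could alter overall affinity or brightness, but a uniform change leaves the ranks, and therefore our scores, essentially unchanged.

Could noise across roughly 2,000 distinct 6-mers create apparent preferences? We would need a score above 0.37 in one sample and below 0.32 in the other, so merely straddling one cutoff won't do. Each score averages about 32 8-mers, each drawing on 32 spots, with duplicate arrays. Those measurements overlap and aren't fully independent, but the averaging should still make a gap above 0.05 unusual among well-bound sequences. Most 6-mers lie far below 0.37 and have no realistic chance of qualifying. A poor array could produce a few borderline calls, which we would recognize from disagreement between its duplicates.

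So we should expect nearly identical profiles, lying along the diagonal with scatter similar to that between replicates. The same 6-mers from the CGTGGGAA consensus should lead in both complexes and in CSL alone, with no, or virtually no, 6-mers reproducibly preferred by either Notch complex.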